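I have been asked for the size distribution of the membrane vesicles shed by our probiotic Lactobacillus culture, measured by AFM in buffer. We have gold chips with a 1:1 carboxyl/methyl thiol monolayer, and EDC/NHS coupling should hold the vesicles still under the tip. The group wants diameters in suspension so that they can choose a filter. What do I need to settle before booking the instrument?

The surface comes first. Some exosomes and enveloped viruses stand taller and attach in greater numbers on poly-L-lysine/glutaraldehyde mica than on our kind of gold. I would have trusted volume to correct for flattening, but those exosomes still come out at about half the diameter on gold, further from their electron microscopy size. Bacterial vesicles might behave differently, so I need to check.

I will treat freshly cleaved mica with 100 µL of 0.01% (w/v) poly-L-lysine and then 100 µL of 0.2% glutaraldehyde. Equal volumes of one vesicle stock go on mica and gold, each prepared twice with a buffer-only blank. Every mica step gets 30 minutes and a rinse in PBS at pH 7.2.

Imaging identically in PBS, I will compare counts per area, heights H and tip-corrected widths at half height D, then calculate (D²H)^(1/3). Electron microscopy will size the stock, because light scattering overweights large particles.

I will start on mica, and use our chips only if they match both mica and the stock, or fit the stock better.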